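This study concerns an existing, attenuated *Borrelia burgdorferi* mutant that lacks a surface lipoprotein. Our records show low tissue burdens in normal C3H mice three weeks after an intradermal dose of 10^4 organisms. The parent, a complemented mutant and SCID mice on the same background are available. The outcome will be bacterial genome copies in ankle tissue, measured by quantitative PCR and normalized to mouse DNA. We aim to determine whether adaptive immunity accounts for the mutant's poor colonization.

The usual analysis would compare the strains in SCID mice at 10^4 and treat equal burdens as evidence of immune evasion. This can greatly overstate the role of immunity, because a permissive host may let a poor colonizer catch up. A tenfold lower dose can expose a large defect and reverse the conclusion. Evidence for this effect is limited, and the likely explanation, a ceiling on burden, is untested. We will therefore check it directly.

1. We will pilot parent and mutant in SCID mice at both 10^4 and 10^3.

2. We will select a dose at which the parent infects reliably, its burdens are well above the detection limit, and the strains separate. If no dose separates them, we will state the range examined.

3. We will confirm the result in new animals, about ten per group, adding the complemented mutant. Every dose will be reported, whatever its outcome.

4. Normal and SCID mice will receive identical doses. For each host and dose, the gap will be mean log10 parent burden minus mean log10 mutant burden. At each dose, the strain-by-host interaction will test whether the gaps differ. Where the mutant is undetectable, we will report the gap as a lower bound.

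5. We will sample the inoculation site in normal mice on day three, before adaptive responses develop, and measure antibodies at the endpoint. Failure to seroconvert will suggest that infection was never established.

A confirmed SCID defect will indicate a function independent of adaptive immunity, without excluding an additional role in evasion. Equality at one dose will be reported only as no difference detected at that dose. We will favor immune dependence only if the strains remain equivalent in SCID mice near the parent's infectious threshold and the defect in normal mice emerges alongside adaptive responses.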